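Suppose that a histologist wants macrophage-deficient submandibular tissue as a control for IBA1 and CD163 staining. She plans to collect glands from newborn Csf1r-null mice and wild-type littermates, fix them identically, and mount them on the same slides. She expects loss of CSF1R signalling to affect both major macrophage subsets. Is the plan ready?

The poor survival of these mutants around weaning is no obstacle, because the glands are taken at birth.

She is, though, expecting one intervention to remove two populations. That can fail when a developmental requirement is used to predict what established cells need over a few days. Thus brief CSF1R antibody treatment markedly depletes the adult gland's CD11c+ macrophages, whereas the fate of CD206+ cells, which carry CD163, varies between labs and must be checked for each regimen.

For cells to be spared in that way, they must have developed before the signal was withdrawn. These pups have lacked the receptor since conception, and both subsets need it to develop. She is applying a developmental fact to a developmental defect, and can collect and stain the glands as planned.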